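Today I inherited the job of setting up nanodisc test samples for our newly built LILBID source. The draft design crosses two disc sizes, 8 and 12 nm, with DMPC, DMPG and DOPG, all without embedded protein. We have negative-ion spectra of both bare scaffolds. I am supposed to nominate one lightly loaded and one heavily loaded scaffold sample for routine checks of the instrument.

I would go wrong by choosing PG as the sticky lipid and PC as the clean one. Extra headgroup bonding does not keep more lipid on the scaffold, and with dioleoyl tails, PC, PG and PS come out alike.

My light candidate is therefore 8 nm DMPG. Short saturated tails cut PG retention nearly in half, and the smaller disc takes off several more. For the heavy candidate, 12 nm DOPG or DMPC should do, as PC remains high across these chains.

That pattern has little support across instruments, so I will verify it on ours. After confirming uniform discs by gel filtration, I will run them in 50 mM ammonium acetate around pH 7. I must find our own disruption energy by ramping up until monomer adducts resolve, and then lock it.

My score will be the increase in half-height peak width over the matching bare scaffold, in daltons, divided by lipid mass. I will label it as spread, check it against individual adducts, and repeat any close calls.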